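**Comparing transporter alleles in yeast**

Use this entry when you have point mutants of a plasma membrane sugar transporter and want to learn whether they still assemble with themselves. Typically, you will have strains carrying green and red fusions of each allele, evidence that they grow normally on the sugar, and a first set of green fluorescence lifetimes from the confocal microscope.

1. Build a green-only strain for every allele, and image it beside its two-color strain each session. This matters most, because a substitution far from the tag can shift the donor's lifetime as much as FRET does. Normal growth offers no protection.

2. Compare the green-only strains at the cell periphery with the same settings. These shifts are poorly understood, so only measurement reveals them. For any outlier, confirm the construct and collect an emission spectrum, since its color may also have changed.

3. Compute efficiency as 1 − (two-color lifetime/green-only lifetime) within each allele, using amplitude-weighted values. Borrowing the wild-type denominator understates transfer when the allele's true baseline is longer and overstates it when shorter.

4. Vary acceptor expression, keep surface density low, and include a non-interacting membrane pair, because crowding also quenches donors.

5. Confirm important differences by an independent assay, because weaker transfer need not mean that assembly has failed.

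6. Adopt a common reference only once baselines agree to well within your effect of interest, since any mismatch enters the result directly.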